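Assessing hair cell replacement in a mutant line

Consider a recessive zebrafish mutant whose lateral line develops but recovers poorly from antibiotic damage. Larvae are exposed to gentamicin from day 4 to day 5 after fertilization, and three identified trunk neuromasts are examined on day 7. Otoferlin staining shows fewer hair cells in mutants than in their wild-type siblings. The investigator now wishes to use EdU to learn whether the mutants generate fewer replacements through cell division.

An EdU-positive hair cell is the surviving descendant of a precursor that was in S phase while label was available. Such precursors are recruited by hair cell death, with proliferation cresting about 12 to 21 hours after an acute insult. During a day of gentamicin, many probably complete replication before the drug is removed. Label supplied only in recovery can therefore miss the entire regenerative increase, reducing a severalfold difference to the level of normal growth.

For this reason, EdU should accompany the gentamicin. On day 4, place larvae of each genotype in 500 µM EdU with 200 µM gentamicin, and matched controls in 500 µM EdU without it. After 24 hours, wash out both compounds and fix a sample from all four groups. Transfer the remainder to plain medium for 48 hours, then fix and stain for otoferlin, EdU and nuclei.

Score the three neuromasts through their full confocal depth, and express double-positive cells as a mean for each animal. Calculate net regeneration separately as the day 7 hair cell count minus the group's day 5 mean.

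Examine the wild types first. Undamaged animals may have around four labeled hair cells per neuromast, and damaged animals must exceed their controls for the genotype comparison to be meaningful. Regrowth without added labeling should first cast doubt on the pulse timing.

A low mutant count can also reflect smaller starting neuromasts or poor survival of new cells. Report pretreatment hair cell numbers, compare chases of one and two days, and stain for cleaved caspase-3. A deficit that deepens during the chase may indicate cell death.

This schedule is a sensible default, although its rationale is inferred from kinetics, direct evidence is limited, and division may continue after washout. Other drugs, doses or durations call for pilot pulses covering exposure, recovery and both. Treatments lasting about an hour are adequately served by labeling in recovery.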